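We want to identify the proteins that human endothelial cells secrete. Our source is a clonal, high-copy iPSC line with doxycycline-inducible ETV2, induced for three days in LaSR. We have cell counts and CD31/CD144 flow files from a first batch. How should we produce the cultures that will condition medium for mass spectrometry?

Every cell secretes, so attributing proteins requires high purity, E/(E+U), where E counts endothelial cells and U unconverted ones. Induction medium shifts this ratio: expect about a third in LaSR and over nine-tenths in plain DMEM/F12. Added insulin lowers it. Therefore, induce for three days in DMEM/F12 containing only 1 µg/mL doxycycline. Because E+U falls without supplements, start nearly confluent, seeding 100,000–300,000 cells/cm² the day before. Because E grows afterward, expand before collecting. Results across labs are mixed, so compare both media by flow first.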